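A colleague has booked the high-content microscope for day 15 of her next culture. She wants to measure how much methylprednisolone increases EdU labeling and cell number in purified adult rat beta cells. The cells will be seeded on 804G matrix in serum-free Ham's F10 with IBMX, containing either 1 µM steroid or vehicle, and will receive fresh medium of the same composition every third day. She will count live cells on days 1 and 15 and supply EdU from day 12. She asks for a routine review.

The plan is sound. An imaging date two weeks out causes trouble when someone counts backward from it and postpones the first dose. By day 6 without treatment, these cells have lost their proliferative response to methylprednisolone, and a negative result then says little about the compound.

Her steroid is already in the seeding medium and is replaced at every feed. With that exposure, DNA synthesis remains elevated through day 15, so labeling on days 12–15 will capture the response. Treatment from the beginning of culture is also the schedule known to increase cell number. There is no reason to change the booking or add a timing pilot.

She should include 10 µM EdU in the day 12 feed, count live cells 72 hours later, and then fix and stain. She can compare the labeled fractions in steroid and vehicle wells directly, and divide each final count by its day 1 count. Expansion of around 1.5-fold is a reasonable expectation for the treated wells. The plan is approved without changes.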